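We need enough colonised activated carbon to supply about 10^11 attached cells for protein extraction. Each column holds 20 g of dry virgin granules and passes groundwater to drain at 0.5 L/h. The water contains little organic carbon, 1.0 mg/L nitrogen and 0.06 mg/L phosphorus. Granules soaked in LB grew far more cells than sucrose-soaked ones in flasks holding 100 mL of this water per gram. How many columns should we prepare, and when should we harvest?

The flasks received their water once, whereas the columns keep receiving more. That changes which preload you should size the job around.

Biomass is capped by whichever element runs out first. At a molar C:N:P ratio of 100:10:1, a preload of 10 mg carbon per gram needs at most roughly 1.2 mg nitrogen and 0.26 mg phosphorus. A flask offers only 0.1 mg and 0.006 mg, so LB wins by bringing its own.

In a column, supply per gram equals concentration × flow × time ÷ dry mass. Eight days deliver 4.8 L per gram, carrying 4.8 mg nitrogen and 0.29 mg phosphorus. Both demands are covered, so sucrose, which stays adsorbed, should give several times more biofilm than LB.

Load 24 mg sucrose per gram and harvest around day eight, before biomass declines. Allowing a few billion cells per gram, you need roughly 30 to 50 g, so prepare three columns. That yield has been established in little variety of water, so sonicate and count a subsample before extracting.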